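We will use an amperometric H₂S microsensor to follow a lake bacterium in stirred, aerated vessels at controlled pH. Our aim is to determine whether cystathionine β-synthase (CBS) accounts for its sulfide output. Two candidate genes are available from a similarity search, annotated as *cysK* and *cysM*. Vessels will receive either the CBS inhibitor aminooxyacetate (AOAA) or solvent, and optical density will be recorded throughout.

**Quantity estimated.** The sensor reports the balance of production, consumption and other losses, including escape to the air. Continuous recording does not separate these. We will therefore describe any difference as the net effect of AOAA, without converting it into CBS activity.

**Direction.** The analysis will be two-sided. Both candidates are annotated as cysteine synthases, which resemble CBS but normally incorporate sulfide into cysteine, and AOAA inhibits many enzymes using their cofactor, pyridoxal phosphate. In *Shewanella oneidensis* MR-1, AOAA at 50 μM elevates H₂S in aerobic LB at 30°C, and so does *cysK* deletion. The effect is known for that strain and those conditions, so its direction in our isolate will be measured. A test for a decrease alone would misclassify an increase as no response.

**Primary comparison.**

1. Treated and control vessels will run concurrently in the usual medium, with matched stirring and aeration. The initial AOAA concentration will be 50 μM.
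2. The sensor range will leave room above the control signal so that higher values are not clipped.
3. H₂S will be divided by optical density at matched times, and the treated value expressed relative to the control.
4. The comparison will be repeated with independent cultures. No run will be excluded because treatment increased the signal.

**Follow-up of an increase.** A reproducible rise will be accepted as real. We will delete *cysK* first, complement the mutant, and record both strains alongside the wild type. Elevated H₂S in the mutant that is reversed by complementation will be reported as showing that *cysK* limits net release. That outcome would not establish CysK as the drug's target.

**Reporting.** A decrease or an unchanged signal will likewise be reported as a net response. We will assign production to CBS only on evidence beyond sequence similarity and the inhibitor.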